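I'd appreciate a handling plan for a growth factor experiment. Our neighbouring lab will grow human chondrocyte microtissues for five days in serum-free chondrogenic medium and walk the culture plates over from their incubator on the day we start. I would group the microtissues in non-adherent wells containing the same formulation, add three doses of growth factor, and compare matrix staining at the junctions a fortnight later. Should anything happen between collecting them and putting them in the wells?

Nothing beyond a gentle transfer is needed. The time to add steps is when cartilage microtissues arrive frozen. Moving those from the vial directly to serum-free medium kills their surface cells and gives glycosaminoglycan-poor seams after fusion, so they need warm washes through 90%, 50% and 10% serum. Suspicion for that cell death falls on retained DMSO or on a sharp decline in external protein.

Your material will arrive as a growing culture, with no DMSO around it, and will stay in the same serum-free formulation. Neither suspect is present, and dead cells should be scarce.

Have the wells ready with medium at 37 °C. Collect the microtissues with a wide-bore tip, distribute equal numbers to each well, and add your three doses, keeping some wells without added growth factor. Fuse at 2% oxygen, as 20% would make the junctions pale even in this fresh tissue. Stain all groups together with Alcian blue on day fourteen. Go ahead with direct transfer as soon as the plates arrive.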